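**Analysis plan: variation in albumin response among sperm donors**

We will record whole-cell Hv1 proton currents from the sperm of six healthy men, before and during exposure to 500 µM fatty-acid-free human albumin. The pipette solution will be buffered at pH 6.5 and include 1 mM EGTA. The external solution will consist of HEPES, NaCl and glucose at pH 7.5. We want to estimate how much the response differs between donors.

Albumin's effect on human Hv1 is hidden in HEK293T cells when the metal chelator EGTA is in the bath, where it moves activation by about −40 mV on its own. Our EGTA is confined to the pipette, and human sperm respond to albumin with EGTA inside. The standard paired analysis therefore applies.

We will divide each current by the difference between test and reversal potentials, fit Boltzmann curves to these conductances, and subtract each cell's baseline midpoint from its midpoint in albumin. We will keep both solutions and summarize the shifts by donor.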